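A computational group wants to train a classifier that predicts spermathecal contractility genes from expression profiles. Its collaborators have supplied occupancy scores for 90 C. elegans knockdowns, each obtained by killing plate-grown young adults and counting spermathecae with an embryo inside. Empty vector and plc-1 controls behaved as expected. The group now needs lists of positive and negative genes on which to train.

The classifier will inherit any errors in its labels, so begin with how a score arises. When embryos pass through regularly, occupancy is approximately the ovulation rate per gonad arm multiplied by the mean time each embryo spends inside.

On a plate, that time reflects every force on the embryo, which may include body wall contractions. If movement makes up for a weak spermatheca, residence time and occupancy stay normal, however many worms are counted. Yet the same knockdown could fail most transits when held still. It follows that counts can nominate positives, while negatives need direct observation.

1. Advance genes with raised occupancy or embryo fragments. Film the others, beginning with paralogs and pathway partners of hits.
2. Immobilize live young adults on 5% agarose pads with 0.05 µm polystyrene beads. Record one of the first three ovulations, ideally the first, at one frame per second until exit or for 30 minutes. Fix the mounting unless controls almost always finish.
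3. Score each transit as successful, trapped behind a closed valve, returned to the gonad arm, or retained despite an open valve. Unfinished transits are failures.
4. Time the intervals from start of entry to distal neck closure, from there to valve opening, and from there to valve closure behind the embryo.
5. With failure probability p, all n animals succeed with probability (1 − p)^n. Five movies therefore miss a 30% defect about 17% of the time. Choose n accordingly, and use at least ten after any abnormality.
6. Compare failures with identically mounted controls by Fisher's exact test, and compare timings.

Label a gene negative only if both assays are normal, allowing that knockdown may be incomplete. Leave unfilmed candidates out as unresolved. Tag hits found only by filming as defective under immobilization, since the movement explanation is untested and mounting sensitivity remains possible. The frequency of such misses is unknown, so no correction factor can replace the movies.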